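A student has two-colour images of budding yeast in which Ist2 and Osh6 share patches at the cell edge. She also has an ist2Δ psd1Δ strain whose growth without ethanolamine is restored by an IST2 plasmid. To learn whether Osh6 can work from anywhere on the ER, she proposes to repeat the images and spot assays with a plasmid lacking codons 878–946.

Growth depends on having functional Ist2, on recruiting Osh6, and on where Osh6 ends up. It reports location only if the first two are preserved.

Her deletion undermines the first. Ist2[1–877] mislocalizes and appears to aggregate even under its native promoter, while a replacement plasma membrane anchor rescues it. The disordered tail thus seems to need two attachments, and poor growth would be ambiguous. Re-anchoring cannot answer her question, because it restores contacts.

It follows that she should leave most of the tail behind and graft the Osh6-binding residues, 704–761, onto a well-behaved ER protein. This design is untested, so she should pilot several, with ER-side spacers of about 23 or 40 residues for access.

Each requirement then gets a check. In null cells, beside full-length Ist2 and an ER marker, she should require a nuclear ring without stray puncta. Recruitment must exceed that of a binding-site mutant. Only then are growth and a phosphatidylserine reporter informative.

Labs report mixed results, and aggregation is unconfirmed biochemically, so she should image her truncation as a comparison.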